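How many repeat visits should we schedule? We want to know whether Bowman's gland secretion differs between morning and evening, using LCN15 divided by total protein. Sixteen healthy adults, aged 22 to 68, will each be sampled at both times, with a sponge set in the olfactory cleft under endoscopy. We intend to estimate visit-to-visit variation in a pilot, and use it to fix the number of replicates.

The wide age range would be the usual objection, but each person serves as their own control.

What matters more is that your pilot takes an anatomical address as proof of what was sampled. When a patchy tissue shares that address with a productive neighbour, the measurement may chiefly track their mixing proportions. Repetition improves precision without removing the neighbour.

Your sponges would probably hold mostly respiratory mucus, lowering the LCN15 ratio. A daily rhythm in respiratory protein could then pass for a glandular one, and your variance estimate would describe that mixture.

Change the collection before counting visits. On the modest evidence available, head-down lavage gives about ten times the LCN15 enrichment of a well-placed cleft sponge, despite its much lower protein concentration. With the volunteer kneeling, forehead on the floor, leave 1 mL of 37°C saline in one nostril for a minute, then collect it on standing and snap-freeze it. In the pilot, also take respiratory mucus with a ten-minute nostril sponge. Expect the lavage's LCN15-to-protein ratio to be some tens of times higher, and check posture if it isn't. Then calculate your replicates from the variation between repeat lavages.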